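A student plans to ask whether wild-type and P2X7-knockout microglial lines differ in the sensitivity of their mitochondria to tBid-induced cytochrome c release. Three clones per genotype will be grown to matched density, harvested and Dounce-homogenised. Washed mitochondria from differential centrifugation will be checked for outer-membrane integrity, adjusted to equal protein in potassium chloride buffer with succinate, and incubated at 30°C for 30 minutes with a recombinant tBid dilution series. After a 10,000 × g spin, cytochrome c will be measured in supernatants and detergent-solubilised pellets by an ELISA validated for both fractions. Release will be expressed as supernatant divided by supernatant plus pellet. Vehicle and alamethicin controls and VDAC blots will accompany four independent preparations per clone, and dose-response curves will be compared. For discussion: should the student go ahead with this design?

Cytochrome c release is close to all-or-none for each mitochondrion, so the first thing to consider is whether a 30-minute endpoint could saturate and hide a difference. At high tBid it probably will, since permeabilisation can finish within minutes. However, the dilution series should also cover doses at which activation is limiting, and a change in sensitivity would shift that part of the curve. Because tBid partitions into membranes, its ratio to mitochondria matters, and equal protein with VDAC blots gives reasonable assurance that this is matched.

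A second concern is that washing removes cytosolic BAX, leaving tBid short of an effector. Mitochondria from cultured myeloid cells normally retain BAK, which is anchored in the outer membrane and is sufficient for release. The result will describe the isolated organelles, which is what the student is asking about. Cytochrome c could also remain stuck to membranes after pores open, but potassium chloride at ordinary assay strength disrupts that electrostatic binding, and alamethicin shows how much can be released.

The measurement itself has adequate margin. As a rough estimate, 25 µg of mitochondrial protein contains tens of nanograms of cytochrome c or more, comfortably enough for an ELISA validated in both fractions. Expressing release as a fraction of the total corrects for differences in starting content. Succinate at the usual millimolar concentrations should outlast a half-hour incubation of a dilute suspension, and 10,000 × g will pellet permeabilised mitochondria while leaving the released protein in solution. If one genotype is more fragile during homogenisation, the integrity check and vehicle samples should reveal it. Three clones per genotype also limit the risk of mistaking one clone's peculiar BCL-2 family balance for an effect of P2X7 loss.

I would tell the student to go ahead as planned. I am fairly confident that none of these risks is likely to create or conceal a substantial difference in the tBid sensitivity of the isolated mitochondria.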